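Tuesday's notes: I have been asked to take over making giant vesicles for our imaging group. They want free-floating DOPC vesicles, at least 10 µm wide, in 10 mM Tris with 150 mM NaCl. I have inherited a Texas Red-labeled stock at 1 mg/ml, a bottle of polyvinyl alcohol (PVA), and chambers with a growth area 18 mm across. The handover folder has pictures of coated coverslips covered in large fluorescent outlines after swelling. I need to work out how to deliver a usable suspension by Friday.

The usual move would be to tap the chamber, but in this buffer that would give me clusters. Tapping relies on the vesicles already being separate, closed spheres, as they are in Tris alone. With 150 mM NaCl they become hemispheres, pressed together and still attached to the PVA. Altered stiffness or bilayer spacing might explain this, though neither is established. Either way, those handover pictures only prove growth.

Could I sonicate them loose? Even a brief burst would cost me size and add tubules and debris. Electroformation is no easy escape, because few vesicles detach in saline. I need to grow fewer and wash them off gently.

First I will spin coat plasma-cleaned coverslips with 5% PVA, checking that our bottle is about 145,000 in molecular weight, and dry them for 30 minutes at 50°C.

Next comes the lipid load, which I must keep low. My circle covers about 2.54 cm², so the volume is 1.3 × 2.54 ÷ 1, or about 3.3 µl. I will spread that uniformly, apply vacuum for a minimum of two hours, and swell in 1 ml of the saline for an hour on the bench. Focusing from the film up a few micrometers will show me how crowded things are.

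The harvest is the other decisive step. I will hold the tip just above the surface and ease 200 µl up and down, without bumping the chamber. Then I will use a cut tip to move the liquid onto glass that has had five minutes in 3 mg/ml beta-casein to stop bursting.

I will judge the batch only after that transfer, looking for lone, defect-free vesicles of roughly 10–100 µm. The load is a starting value with only qualitative support. If rings come in bunches, I will deposit less, and if vesicles are small or tubulated, I will pipette more slowly.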